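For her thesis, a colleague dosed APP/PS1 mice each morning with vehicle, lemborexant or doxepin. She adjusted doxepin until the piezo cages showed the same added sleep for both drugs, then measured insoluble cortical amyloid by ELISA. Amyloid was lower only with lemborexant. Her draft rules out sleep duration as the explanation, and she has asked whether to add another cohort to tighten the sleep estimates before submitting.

Spend those animals on EEG/EMG under vehicle and each drug, with the same doses and morning schedule. Piezo sensors can mistake sedated wakefulness for sleep, particularly under doxepin, so the titration may have matched real sleep against mere stillness. Another piezo cohort would repeat that error, whose size is not well established. Compare the drugs on EEG total and NREM sleep, and retitrate by EEG unless the confidence intervals exclude gaps that matter relative to the gain. Until that check passes, the draft must allow that lemborexant lowered amyloid by producing more sleep.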